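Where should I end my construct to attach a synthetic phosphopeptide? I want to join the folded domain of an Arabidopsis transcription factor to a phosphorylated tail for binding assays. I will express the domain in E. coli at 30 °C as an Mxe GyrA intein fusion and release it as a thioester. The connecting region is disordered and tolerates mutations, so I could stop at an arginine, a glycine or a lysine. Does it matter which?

Best answer: Most people would take lysine or arginine from the cleavage tables. However, those junctions can also hydrolyze inside the bacteria, sometimes costing nearly half your fusion before harvest. Stop at the glycine. Despite its poor reputation, it tends to survive expression and still gives good recovery with 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature. Experience differs between labs, so run a small culture first, checking a thiol-free lysate gel for free intein and the treated beads for uncleaved fusion.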